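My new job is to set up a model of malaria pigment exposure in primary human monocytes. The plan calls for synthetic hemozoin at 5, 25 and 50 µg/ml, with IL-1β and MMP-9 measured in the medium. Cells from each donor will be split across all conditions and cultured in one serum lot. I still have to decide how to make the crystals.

Donor variability is the obvious headache, but each donor will serve as their own control.

I'm more interested in the fact that I'll be weighing out something that acts as a solid. Subdividing a solid increases its contact area without changing its weight, so the preparation could alter the effective dose unnoticed.

In a mouse macrophage line, nanocrystalline hemozoin from loosely controlled synthesis roughly triples IFNγ-induced nitric oxide, where parasite-sized crystals double it, probably for that reason. For human monocytes and my readouts, a size effect is only a suspicion. I also can't infer that synthetic material will exaggerate the real thing. Natural pigment carries lipids and can raise both my markers when synthetic pigment doesn't, though that evidence is narrow, disputed and silent on size. I could err either way.

So I'll aim for parasite-sized crystals: 500 mg hemin stirred into 100 ml degassed 0.1 M NaOH for 30 minutes, propionic acid stirred in dropwise over 20 minutes to pH 4, then 18 hours at rest at 70°C. After washing and drying, I'll require uniform 0.8–1.0 µm crystals by scanning electron microscopy. My pilot will compare these with a deliberately nanocrystalline batch and natural pigment, all at equal heme. That should show whether size matters here, and how my substitute differs from real pigment.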